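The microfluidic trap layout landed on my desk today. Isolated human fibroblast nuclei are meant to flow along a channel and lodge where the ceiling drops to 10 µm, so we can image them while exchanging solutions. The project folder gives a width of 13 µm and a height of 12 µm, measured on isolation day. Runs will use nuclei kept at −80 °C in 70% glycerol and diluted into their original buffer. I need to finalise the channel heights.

My folder describes fresh nuclei, but the chip will receive stored ones, which may stay shrunken despite the buffer change. Provisional factors of 0.74 for width and 0.67 for height give about 9.6 by 8 µm. They could slide straight under that ceiling. I can't rely on those factors alone, since support is slim and suspended nuclei may be rounder than attached ones. I'll image at least 20 thawed nuclei suspended in running buffer, at our working delay, and set the gap comfortably below the small end of their range.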